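A low correction rate, fitted to a whole session of aiming movements, seems to mean that someone responds weakly to mistakes. It may instead reflect the opening trials, whose large errors come from learning the task and outweigh the rest. Fitting the stable trials separately gives a higher rate. Any summary of unlike parts can obscure the one you wanted.

Apply this to a typical project in our lab.

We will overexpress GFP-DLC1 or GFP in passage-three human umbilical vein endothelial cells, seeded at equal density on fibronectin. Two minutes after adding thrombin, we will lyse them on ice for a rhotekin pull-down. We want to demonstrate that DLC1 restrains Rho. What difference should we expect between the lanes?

This pools places as the regression pools trials, and whatever escapes the treatment will mask whatever responds. The basal membrane stands for the stable trials, and the remainder of the cell for the opening ones. Expect little or no difference, and a temptation to call DLC1 inactive.

In primary endothelial cells, DLC1 can prevent basal Rho activation by thrombin even though total RhoA-GTP doesn't fall. To see it:

1. Coexpress dT-2xrGBD, which relocates to endogenous active Rho, and add a catalytically dead DLC1 control.
2. Use total internal reflection fluorescence (TIRF), with focus lock and a fixed angle.
3. Capture frames every 10 seconds, for 3 minutes before thrombin and 12 afterwards.
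4. Normalise each footprint to its prestimulus mean. At 2 minutes, look for a flat DLC1 trace against a rise in sensor signal of roughly half in GFP-only controls, checking that size in a pilot.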